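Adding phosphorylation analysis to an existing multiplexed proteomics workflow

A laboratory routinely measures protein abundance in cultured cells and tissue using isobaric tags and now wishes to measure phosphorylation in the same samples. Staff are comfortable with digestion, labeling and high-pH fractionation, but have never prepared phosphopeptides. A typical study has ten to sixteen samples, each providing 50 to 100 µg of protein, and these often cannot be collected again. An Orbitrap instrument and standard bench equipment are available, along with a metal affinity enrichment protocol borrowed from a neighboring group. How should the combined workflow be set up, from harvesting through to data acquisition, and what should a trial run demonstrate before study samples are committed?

Label first, pool, and enrich the pool once, using the flow-through for protein abundance. This provides roughly 0.5 to 1.6 mg of input and exposes every channel to the same enrichment.

1. Harvest quickly and consistently. Snap-freeze tissue, and lyse cells in hot SDS or 8 M urea with phosphatase inhibitors. Never heat urea.
2. Reduce, alkylate and clean up by SP3 or precipitation, which removes detergent and inhibitors. Digest equal amounts with Lys-C and trypsin.
3. Label with TMTpro, keeping each study in one plex where possible. Confirm at least 98% labeling before quenching.
4. Pool, desalt thoroughly and dry. Reserve about 5% as an unenriched backup.
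5. Enrich on Fe-NTA for about 30 minutes in the loading buffer chosen in the trial, avoiding EDTA and phosphate. Wash three times in 80% acetonitrile with 0.1% TFA, elute with dilute ammonia, acidify immediately and desalt.
6. Separate phosphopeptides into 6 to 12 high-pH fractions on a microscale format, and fractionate the flow-through as usual.
7. Acquire two-hour gradients with high-resolution HCD MS2, about 50,000 resolution and a 0.7 m/z isolation window. SPS-MS3, if available, reduces ratio compression at some cost in depth.

The trial should use expendable material of the same type and amount, with replicate controls and a known stimulus, such as EGF in responsive cells. Reasonable targets are over 85% phosphopeptide selectivity, median replicate CVs below 15 to 20%, around 10,000 sites after fractionation, and the expected biological response. Require a localization probability of at least 0.75, normalize loading with the proteome data, and compare site changes with protein changes.

Measure recovery with labeled phosphopeptide standards added before and after enrichment, because the borrowed protocol may have been established only on unlabeled digests. TMT-labeled phosphopeptides can escape into the flow-through under such conditions, and neither selectivity nor reporter ratios reveal the loss. Split a labeled pool between the usual loading buffer, typically 80% acetonitrile with 0.1% TFA, and aqueous 0.5% acetic acid at about pH 3. Milder loading can improve recovery, but needs checking with TMTpro and your resin. If recovery is poor, improve the desalting and enrich the flow-through again. Enriching before labeling is the fallback, although it adds variation at these small inputs. Commit study samples after two independent trials pass, and retain every flow-through until the data are checked.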